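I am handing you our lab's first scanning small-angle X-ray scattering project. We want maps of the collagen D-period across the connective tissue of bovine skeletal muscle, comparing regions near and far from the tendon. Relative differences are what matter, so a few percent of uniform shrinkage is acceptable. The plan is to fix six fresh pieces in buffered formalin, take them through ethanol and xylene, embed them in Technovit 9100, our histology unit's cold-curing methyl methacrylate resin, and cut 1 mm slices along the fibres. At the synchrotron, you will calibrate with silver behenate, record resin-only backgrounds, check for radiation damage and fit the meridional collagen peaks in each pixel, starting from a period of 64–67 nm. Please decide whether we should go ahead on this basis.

Shrinkage is the obvious worry, since dehydration shortens the collagen period, but you can tolerate a uniform change. Before asking where the peaks will sit, though, I want to know whether they will still be visible.

Meridional peaks arise from the electron density difference between the gap and overlap zones along each fibril. In wet tissue, that is largely protein against water. Embedding replaces the water with polymethyl methacrylate, so the support also becomes the contrast medium. From approximate known densities, water has 0.33 electrons per cubic ångström, the resin 0.38 and protein 0.44. If resin fills the gaps, the contrast roughly halves, and intensity falls to about a quarter or a third. Ethanol, xylene and polymerisation can also disturb the axial order, weakening and broadening what remains.

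Dense tendon might survive that loss. Muscle connective tissue, however, forms thin sheets, and in a 1 mm slice the beam will mostly cross muscle fibres and resin. Peaks could disappear first far from the tendon, removing half of our comparison or biasing it towards the thickest bundles.

Would the controls rescue us? Silver behenate calibrates the scattering angle regardless of the specimen. Subtracting resin removes background but cannot restore contrast, and a radiation check cannot reveal order lost before exposure. A fit started at 64–67 nm might even return plausible values from noise. Cold curing does make heat denaturation unlikely, and formalin alone generally preserves collagen diffraction, so I would keep the fixation. We also have no real need for resin to cut slices this thick.

I would not go ahead with embedding. I am fairly sure it would weaken the signal, while complete loss is a risk I cannot quantify, and we would be exposing all six pieces to it. We should cut the fixed tissue wet and scan it in buffer, sealed between thin windows. Before preparing the full set, I would test one such slice on a laboratory instrument or in brief beamtime, confirming measurable peaks in the region farthest from the tendon.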